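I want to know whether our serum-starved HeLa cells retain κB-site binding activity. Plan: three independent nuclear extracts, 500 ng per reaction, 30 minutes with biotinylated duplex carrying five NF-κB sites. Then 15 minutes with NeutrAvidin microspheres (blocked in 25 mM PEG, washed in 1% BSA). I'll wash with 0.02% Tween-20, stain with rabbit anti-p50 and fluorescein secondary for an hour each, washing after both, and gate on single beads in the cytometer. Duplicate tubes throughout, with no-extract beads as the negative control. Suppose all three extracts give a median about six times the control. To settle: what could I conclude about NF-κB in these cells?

The no-extract beads account for bead fluorescence and for antibody sticking directly to the coated surface, so the sixfold rise depends on something in the extract. One possibility is adsorbed protein that then traps antibody. To explain the result, it would have to contribute five times the entire control signal. That is unlikely with only 500 ng of extract, beads treated with PEG and BSA, a low-binding NeutrAvidin surface and detergent washing. Gating on single beads also excludes bright clumps.

A second possibility is protein binding the duplex regardless of sequence, since no competitor DNA is included. Some certainly will, but most of it should be invisible to anti-p50. The p50 itself strongly prefers κB sites, and loosely bound molecules should largely be lost during two hours of staining and repeated washes. With five sites per duplex, specific binding is the likelier source of most of the signal. Competition with unlabelled wild-type and mutant duplexes would measure that share directly. A positive result is also biologically reasonable, because unstimulated cells commonly retain some nuclear p50.

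The reasonable conclusion is that these serum-starved HeLa cells retain p50-containing κB-site binding activity in their nuclear extracts, with sequence specificity inferred from the probe and antibody. The sixfold figure is signal over assay background and does not measure activation. The result does not distinguish p50 homodimers from p50–p65, demonstrate transcription of target genes, or show whether starvation changed the activity relative to fed cells.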